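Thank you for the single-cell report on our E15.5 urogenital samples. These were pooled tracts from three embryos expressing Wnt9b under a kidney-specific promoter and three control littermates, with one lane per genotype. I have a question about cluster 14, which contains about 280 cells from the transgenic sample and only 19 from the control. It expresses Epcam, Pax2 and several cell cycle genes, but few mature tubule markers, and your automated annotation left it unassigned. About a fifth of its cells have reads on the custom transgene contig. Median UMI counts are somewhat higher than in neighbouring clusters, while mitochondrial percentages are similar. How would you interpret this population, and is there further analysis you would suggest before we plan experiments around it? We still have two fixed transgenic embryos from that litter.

My best guess is that cluster 14 is immature, proliferating epithelium expanded by Wnt9b. Epcam and Pax2 fit ureteric or early nephron epithelium, but also Wolffian and Müllerian ducts. A kidney promoter can be briefly active in these related ducts, and Wnt9b might preserve immature cells that would otherwise switch it off. With one pool per genotype, the enrichment is provisional, since one embryo or a dissection difference could account for it.

I would do these checks on the existing data, in this order:

- Establish the lineage. Check Gata3, Ret and Wnt11 for ureteric tips, Lhx1, Jag1 and Wnt4 for early nephrons, Six2 and Cited1 for progenitors, and Wnt7a for Müllerian duct. Wolffian duct also expresses Gata3, so location may be needed to distinguish it.
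- Recluster the epithelium after regressing out cell cycle scores. If the cells disperse into known populations, this is probably a cycling state.
- Compare the pools. Check Xist, Ddx3y and Eif2s3y, because unequal sex ratios could skew duct populations, and express cluster size as a fraction of each sample's epithelium.
- Run scDblFinder on each lane. Higher UMI counts suit cycling cells, but high doublet scores with stromal markers such as Col3a1 would suggest doublets. The mitochondrial percentages argue against damaged cells.
- Look for a Wnt response using Axin2, Lef1 and Nkd1, compared with the closest control population.

Transgene reads in a fifth of the cells don't establish which cells express it. Dropout hides expression, ambient RNA adds false positives, and secreted Wnt9b can act on neighbours. Compare that fraction with blood or endothelial cells in the same lane, counting only reads unique to the construct.

Save the two embryos until you have two or three distinguishing markers. Then sex them and section them alongside stage- and sex-matched controls, keeping the ducts attached. Sample both sides at several levels, since expression can be patchy. Use RNAscope or HCR for those markers, the transgene and Axin2, with Ki67 staining on adjacent sections. If the ducts express the transgene, probe for the promoter's endogenous gene too. Its persistence after controls have switched it off would support a retained early population. An expanded or ectopic domain in both embryos would justify further experiments, starting with confirmation in independent litters. If neither shows it, examine more embryos before paying for more sequencing.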